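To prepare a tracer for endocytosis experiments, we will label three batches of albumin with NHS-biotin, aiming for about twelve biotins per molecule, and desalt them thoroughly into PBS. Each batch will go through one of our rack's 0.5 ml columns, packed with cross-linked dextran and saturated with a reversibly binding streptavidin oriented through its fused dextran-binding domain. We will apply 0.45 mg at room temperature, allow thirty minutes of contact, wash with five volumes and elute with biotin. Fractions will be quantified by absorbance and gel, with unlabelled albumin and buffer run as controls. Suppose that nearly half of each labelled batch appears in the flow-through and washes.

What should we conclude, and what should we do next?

Losing nearly half of each batch would not show that half the albumin was unlabelled. At an average near twelve biotins, almost no molecules should escape labelling, and even an average of three would leave only about 5% unmodified. A severe reagent failure remains possible, but is not the first explanation to reach for. Thorough desalting argues against competition from free biotin, and thirty minutes should be adequate contact.

Simple overloading is plausible, since 0.45 mg is about 7 nmol of albumin carrying some 80 nmol of biotin, and no working capacity is given. However, that explanation assumes the streptavidin stays on the beads. It is held there only by a noncovalent interaction with dextran, and a saturated bed offers few vacant sites to recapture it. Albumin bearing many biotins could gather several streptavidin molecules into soluble complexes and carry them out of the column. Bridging could also strengthen retention, so this is a risk rather than a diagnosis.

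If it happens, the apparently unbound albumin is well labelled, and the accompanying streptavidin inflates the absorbance. Neither buffer nor unlabelled albumin would reveal a loss that depends on biotin-mediated bridging. The same leakage could contaminate the eluate, which matters because streptavidin could mask the tracer's biotins or cluster it and alter its uptake.

The result should therefore be read as incomplete retention, with no reason yet to relabel. Run the saved flow-through, washes and eluates on a reducing gel after boiling, beside the input and the fusion protein alone, and quantify albumin from its own band. A fusion band beyond that in the control fractions would indicate stripping, in which case a covalently coupled support is needed. If there is none, pass the flow-through over a fresh column: binding would indicate overload and call for smaller loads, while a second escape would finally put the labelling in question.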